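When does a missing signal mean only that nothing got through? I have been reading about lipid transfer between cells. Separate donors from recipients with a fine-pored membrane and transfer can vanish, as though contact were essential. Yet unfiltered medium from the donors still delivers the lipid. Possibly the membrane holds back large carriers. More generally, an obstacle on the delivery route can pass for a biological absence.

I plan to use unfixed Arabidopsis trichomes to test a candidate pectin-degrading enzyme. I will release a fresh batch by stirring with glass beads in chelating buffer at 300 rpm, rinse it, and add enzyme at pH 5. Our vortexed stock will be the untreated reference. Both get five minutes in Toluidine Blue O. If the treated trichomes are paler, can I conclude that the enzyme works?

My dye is the cargo here, pectin is its destination, and the trichome's surface may be the obstructing membrane. My two batches need not be equally easy to enter. Vortexed trichomes mostly go pink-purple in five minutes, probably because they are injured, whereas stirred ones mostly remain clear or faint. I could get exactly the hoped-for result with a useless enzyme.

Unlike an added membrane, this obstacle cannot simply be left out, but it can be waited out, since stirred trichomes do stain after an hour. I will split one stirred batch between enzyme and buffer alone, rinse both, and mix 20 µL of each with 20 µL of 0.02% dye for 60 minutes in the dark. I will credit the enzyme only if the control turns pink-purple and the treated cells stay pale with still longer staining.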